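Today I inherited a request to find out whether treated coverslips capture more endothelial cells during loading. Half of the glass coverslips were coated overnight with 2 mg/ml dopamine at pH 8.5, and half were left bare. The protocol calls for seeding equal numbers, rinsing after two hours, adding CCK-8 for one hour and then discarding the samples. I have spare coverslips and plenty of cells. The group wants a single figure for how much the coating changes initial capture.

The whole experiment ends three hours after seeding, which is too soon for differences in division to affect cell number appreciably.

I would be wary if this were a growth assay. On a surface that already supports cells, substantial polydopamine can improve attachment yet slow proliferation through contact. The signal then starts above the control and drops beneath it over 24–72 hours, because fewer cells accumulate. Evidence across laboratories is mixed, so anyone extending these cultures should check with daily counts. For today's question, I can use the ordinary attachment assay.

1. I will prepare one well-mixed suspension and seed the same volume on replicate coated and bare coverslips, keeping the density within the linear range of the assay.
2. I will put cell-free coverslips of both kinds through the same handling to serve as blanks. A spare coated coverslip exposed to already developed reagent will show whether the film takes up the colored product.
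3. At two hours I will rinse every sample with the same volume and force. This deserves the most care, because uneven rinsing directly changes the number of cells left behind.
4. I will move the coverslips to fresh wells so that cells attached to the surrounding plastic do not contribute.
5. After one hour with CCK-8, I will transfer equal volumes of liquid to a clean plate and read absorbance at 450 nm, keeping the dark film out of the light path.
6. I will calculate relative capture as (coated reading − coated blank) / (bare reading − bare blank), repeat with independent cell preparations and report the mean with its uncertainty.

A ratio above one can be read as better initial capture, and a quick look at the coverslips should agree with it. I will label the result as attachment at two hours and send it to the group.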